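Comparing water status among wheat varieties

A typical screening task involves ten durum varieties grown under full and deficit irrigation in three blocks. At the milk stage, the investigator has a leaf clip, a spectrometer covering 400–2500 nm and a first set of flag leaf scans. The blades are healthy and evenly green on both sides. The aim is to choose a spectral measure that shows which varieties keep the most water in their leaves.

Begin by scanning both faces of the same leaves under each regime, labeling them separately. Faces that look alike differ in the infrared, and pooling them can distort a ranking.

The lower face is brighter at roughly 750–1170 nm and darker at 1500–1740 nm. Both differences inflate the reflectance index (R860 − R1600)/(R860 + R1600). In the strong water bands near 1400 and 1900 nm, however, the upper face looks wetter. The contrast at 1600 nm therefore probably arises from structure or composition.

1. Plot mean lower-minus-upper reflectance, and locate each index's bands on the curve.
2. Fit index = variety + face + regime + face × regime, with random effects for block, plot and leaf. Avoid a constant correction, because the near-infrared gap may fade under drought.
3. Favor measures that respond to regime but not to face. Equivalent water thickness from PROSPECT model inversion is a good candidate. Indices using 1600 nm remain useful on one fixed face.
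4. Validate a subset against (fresh mass − dry mass)/area.

Evidence for these patterns is narrow, so confirm their directions in your own material.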